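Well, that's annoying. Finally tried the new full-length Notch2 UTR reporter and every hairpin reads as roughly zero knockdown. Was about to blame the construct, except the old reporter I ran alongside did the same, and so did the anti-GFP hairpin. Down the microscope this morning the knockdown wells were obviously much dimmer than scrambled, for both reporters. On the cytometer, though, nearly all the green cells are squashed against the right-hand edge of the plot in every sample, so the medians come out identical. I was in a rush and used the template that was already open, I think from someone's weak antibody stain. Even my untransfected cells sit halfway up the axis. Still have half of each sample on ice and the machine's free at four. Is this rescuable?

Yes, very likely. The green detector voltage was set for a weak stain, so your GFP went off scale and every median hit the same ceiling. The saved files can't be corrected, but the remaining cells should be fine at four.

1. Keep them on ice in the dark, then resuspend and filter just before running. Add a viability dye such as DAPI if you can.

2. Open a fresh experiment with no inherited compensation, and set scatter on untransfected cells.

3. Run a little of your brightest scrambled sample at low speed. Lower the green voltage until the brightest cells sit comfortably below the top, with untransfected cells near the bottom. Check both reporters, and the red channel if you use one.

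4. Run the anti-GFP sample next. Once you see a clear drop, record everything at those settings, aiming for 10,000 transfected cells each.

5. Gate on your transfection marker if you have one, since gating on green discards the best-silenced cells.

If the slot slips, fix in 1 to 2% formaldehyde for 15 minutes, wash, and run tomorrow, treating all samples alike. If GFP is off scale even at low voltage, repeat with less reporter plasmid. Save the new settings as your own template, and hold off judging the Notch2 construct until you have the rerun.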